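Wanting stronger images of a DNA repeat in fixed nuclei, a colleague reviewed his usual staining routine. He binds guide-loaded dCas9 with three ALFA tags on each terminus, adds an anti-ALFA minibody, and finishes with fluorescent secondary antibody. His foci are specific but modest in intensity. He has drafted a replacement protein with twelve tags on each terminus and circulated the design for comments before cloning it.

He should trim the design to six tags per terminus. More copies do help with this detection system, giving nearly proportional gains from three to twelve in total, so that version should roughly double what he sees now. His draft carries twenty-four, where foci become fainter and background increases. Keeping his current protein and merely adding short linkers would achieve nothing detectable. Few targets and layouts have been examined, so he should confirm the improvement on his own repeat by staining with both proteins side by side at the same concentration.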